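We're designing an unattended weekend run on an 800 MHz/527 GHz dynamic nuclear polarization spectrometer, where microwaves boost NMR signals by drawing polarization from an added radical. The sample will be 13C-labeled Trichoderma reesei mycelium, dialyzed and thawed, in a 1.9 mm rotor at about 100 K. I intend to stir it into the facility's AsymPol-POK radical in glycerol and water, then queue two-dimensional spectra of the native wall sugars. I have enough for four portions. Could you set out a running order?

Before you queue anything, measure how much the microwaves enhance the wall's own peaks in a stirred portion. In previously frozen, dialyzed Aspergillus fumigatus with the radical AMUPol at 600 MHz, mixing gives no enhancement, even when prolonged, while grinding in the solution gives roughly thirtyfold. Whether your fungus and radical behave that way is unsettled, but if they do, you would spend the weekend collecting unenhanced spectra.

1. Record two one-dimensional carbon cross-polarization spectra, one with microwaves and one without. Keep the scan count, delay and all other settings the same.
2. Divide the on intensity by the off intensity at 99–105 ppm. These sugar peaks are clear of glycerol, whose enhancement would tell you only about the solvent. A ratio near one means no gain.
3. If the gain makes your planned spectra practical, keep the stirred sample, because grinding could damage it. Thirty is not a target for your instrument.
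4. If the gain is poor, grind a matched portion thoroughly in the radical solution, starting with 10–15 minutes. Pack it wet and measure the ratio again. Adopt grinding if it gives enough signal.
5. If the ratio is still low, test the radical stock and microwaves on the facility's standard, and have any fault corrected.
6. If the standard performs well, use electron paramagnetic resonance to see whether the radical survives in your mycelium. If it does, try further grinding first. If it is disappearing, first try washing a new portion and grinding it cold.
7. Because you want native structure, compare conventional spectra from before and after any grinding. Shifted or broadened peaks would warn you that the treatment has changed the material.

Then load the most gently treated portion that gives enough gain on the sugar peaks, and start the queue.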